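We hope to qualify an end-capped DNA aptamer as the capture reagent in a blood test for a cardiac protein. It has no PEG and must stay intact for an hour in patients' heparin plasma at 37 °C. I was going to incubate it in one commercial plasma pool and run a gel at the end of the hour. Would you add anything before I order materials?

I would add individual plasmas. Among 2′-O-methyl/2′-fluoro RNA aptamers, one molecule's half-life can differ more than tenfold between human sera. DNA in plasma may show a similar spread, and a single pool would give you no view of it.

Order at least three separate human heparin plasmas, collected and stored the same way, with no heat inactivation. Incubate your aptamer in these and in the pool, in duplicate at 37 °C. Alongside it, run an established DNA aptamer with similar capping and no PEG. This tells you whether fast loss is particular to your reagent, while the assay's own needs determine what counts as passing.

Take aliquots at the start, at 15 minutes and at 1, 4 and 24 hours. Read the full-length fraction on a denaturing gel and estimate each half-life, recording a lower bound if over half is left at the end.

Agreement would justify using the pool for routine checks, though so few samples could miss an uncommon aggressive plasma. With a severalfold spread, try carrying all the plasmas through qualification, and judge one-hour survival in each individually.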